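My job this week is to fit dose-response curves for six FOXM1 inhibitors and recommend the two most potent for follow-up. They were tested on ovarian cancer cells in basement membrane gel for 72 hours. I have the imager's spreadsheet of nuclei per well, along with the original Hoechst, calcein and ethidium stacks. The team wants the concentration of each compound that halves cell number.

The ranking depends on the counts, so I will start there. If a compound erased the Hoechst signal in half the cells, this spreadsheet could show a halving with no cells lost, and ethidium might reveal nothing. I will recount from calcein bodies without nuclear seeds, include ethidium-positive cells, and verify against blinded manual counts. Then I will fit body counts relative to vehicle. Beside each curve I will plot the fractions of bodies with fragmented and undetectable nuclei, so the team can distinguish nuclear changes from reduced cell number.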